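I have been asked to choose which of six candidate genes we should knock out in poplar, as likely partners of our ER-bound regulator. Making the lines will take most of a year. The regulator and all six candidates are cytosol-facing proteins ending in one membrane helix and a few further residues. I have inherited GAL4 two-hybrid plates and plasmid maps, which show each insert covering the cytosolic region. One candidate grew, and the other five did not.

A two-hybrid negative from a tail-anchored protein without its anchor says little about the intact protein. The missing region may be where partners bind, or what lines them up. If I choose from these plates, I could discard five genes because of how they were cloned.

Before ranking anything, I will reclone all seven through their native stop codons, with GAL4 domains at the N-terminus, as both bait and prey. Anchored fusions can give selective signals in this assay. I will test each pair intact, singly truncated and doubly truncated, on histidine and adenine selection. Empty vectors and an unrelated tail-anchored ER protein will be my controls, and I will blot for the truncations.

Candidates that grow only when anchored, with clean controls, join the shortlist beside the existing positive. Any that also grow with the unrelated protein are suspect. Those still negative remain unresolved and go to split-ubiquitin. The evidence for this approach covers few protein families, so I want co-localization and reciprocal co-immunoprecipitation before we commit to making trees.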